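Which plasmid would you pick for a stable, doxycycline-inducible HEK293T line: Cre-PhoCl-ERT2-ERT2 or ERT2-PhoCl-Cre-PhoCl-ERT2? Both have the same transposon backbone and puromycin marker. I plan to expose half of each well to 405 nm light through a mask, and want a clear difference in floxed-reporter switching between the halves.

Best answer: Count the cuts each molecule needs before it can act. Independent requirements multiply, so a step that works one time in three succeeds twice over only one time in nine.

Your second plasmid needs both PhoCl units to separate before Cre is rid of its cytoplasmic anchors. In cells like yours it can photoconvert and give no detectable recombination, leaving both halves blank. The arithmetic is only a candidate explanation, since the unsuccessful form also omits Cre's first 16 residues.

Take the first, where one cut drops both ERT2 domains, and check that its Cre is full length with nothing fused ahead of it. Both dark and light-induced recombination rise with expression, so limit leak with a 24-hour doxycycline pulse, titrated from 2-10 nM to the lowest dose that gives a clear difference. Wash, illuminate promptly, and compare halves after five to six days, because early readings understate leak.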